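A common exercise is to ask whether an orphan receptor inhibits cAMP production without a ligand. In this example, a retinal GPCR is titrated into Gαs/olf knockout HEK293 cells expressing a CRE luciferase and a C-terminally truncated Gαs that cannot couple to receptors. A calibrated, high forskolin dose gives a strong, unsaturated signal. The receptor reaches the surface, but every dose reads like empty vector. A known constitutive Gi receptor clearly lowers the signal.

Readings of this kind arise when forskolin stimulates adenylyl cyclase, cAMP accumulates, and CRE-driven transcription produces luciferase. A constitutively active Gi-coupled receptor restrains the cyclase, so light output falls as receptor expression increases.

A flat titration is ambiguous when the receptor can also activate Gs, because stimulation may then offset inhibition at each dose. Such cases call for several forskolin levels and removal of each pathway in turn. Here, the cells lack Gαs and Gαolf, and the replacement subunit cannot receive a receptor's signal. There is no receptor-driven Gs stimulation to hide a decrease, and the standard analysis at one forskolin concentration is appropriate.

1. Check the assay window by comparing vector wells with the forskolin calibration. The signal should be well above baseline and below saturation, as it is here.
2. Confirm that inhibition can be detected. The decrease produced by the reference Gi receptor establishes this.
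3. Confirm that the test receptor reaches the plasma membrane, so that failed expression does not explain the result. This requirement is also met.
4. At each dose, divide receptor luminescence by empty-vector luminescence from the same cells, with equal total DNA and forskolin.
5. Plot these ratios against dose, with uncertainty estimated from independent transfections. A progressive fall below 1 would support Gi activity, whereas ratios remaining near 1 indicate no detectable inhibition.

The retinal receptor follows the latter pattern and should be reported as having no detectable constitutive Gi activity under these conditions. No further experiment is needed to exclude masking by Gs.

As with any negative result, activity below the assay's sensitivity remains possible. The experiment does not test Gs, Gq or G12/13 coupling, and it does not establish how the receptor behaves with a ligand or in the retina.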